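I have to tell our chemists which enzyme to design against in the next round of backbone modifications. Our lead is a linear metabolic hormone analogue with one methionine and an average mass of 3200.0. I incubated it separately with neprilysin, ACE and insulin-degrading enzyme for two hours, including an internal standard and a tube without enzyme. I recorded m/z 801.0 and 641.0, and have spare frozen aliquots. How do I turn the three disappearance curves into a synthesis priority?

First establish how much of each curve represents cutting. Your channels miss peptide whose methionine has oxidized, although its backbone is whole. That pool can grow to nearly half the material in two hours, enough to send the chemists after an enzyme that never cleaves your lead.

Subtracting the enzyme-free tube will not secure the ranking. Oxidation may differ between enzyme preparations even in one buffer. The evidence is sparse and the cause unsettled, so measure it in all your samples.

1. Retrieve the spares. If you must repeat the incubation, keep the internal standard, sample before adding enzyme, and stop these metalloproteases with an equal volume of 0.5 M EDTA.

2. Scan the earliest and latest samples from each reaction over m/z 300–1200, looking for fragments and heavier full-length species.

3. Rerun the series with every full-length form included. Each oxygen adds 15.999 divided by the charge. For zero, one and two oxygens, your 4+ ions are 801.0, 805.0 and 809.0, and your 5+ ions are 641.0, 644.2 and 647.4.

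4. Integrate each species where it elutes, expecting the sulfoxide ahead of the parent. Use both charge states throughout.

5. Calculate R = (unmodified area + all oxidized areas)/internal standard area, then percent uncleaved = 100 × R(t)/R(0). If R drifts with increasing oxidation, measure relative responses with a deliberately oxidized standard and divide each area by its response.

6. Fit rates only where this total falls, and confirm that fragments grow. Loss without fragments calls for checking adsorption or other modifications. A level total without fragments supports resistance if that enzyme cuts a known substrate in parallel.

Set the priority from the confirmed cleavage rates, allowing for the enzyme concentrations used, and let the fragments locate the bonds to protect. Give the chemists the oxidized fractions separately, because oxidation may reduce potency and needs a different remedy.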